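Why might a buried tryptophan look exposed? I have been reading that protein fluorescence excited at 295 nm is normally credited to tryptophan alone. Near pH 8, however, some proteins add overlapping emission, probably from ionised tyrosines, which survives buffer subtraction. An external blank cannot remove what the specimen itself contributes.

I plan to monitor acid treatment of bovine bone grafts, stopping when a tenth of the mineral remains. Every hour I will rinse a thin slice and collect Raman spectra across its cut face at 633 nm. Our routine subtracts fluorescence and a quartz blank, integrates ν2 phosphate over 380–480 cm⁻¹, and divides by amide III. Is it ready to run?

My window is also credited to one substance, so anything else scattering there will be counted with it. Quartz, like buffer, lacks the interfering material, which for me is the organic matrix. That stays while the mineral dissolves, so I would overestimate what remains and leave the grafts in acid too long.

The routine needs changing. The matrix has a shoulder at 380–410 cm⁻¹, peaking near 393, which belongs in neither my integral nor my baseline anchors. I will anchor near 370–378 and 495–505 cm⁻¹, then fit 375–500 cm⁻¹ with four phosphate Gaussians and an organic one near 392 cm⁻¹. Only the summed phosphate areas will enter the ratio, and since matrix signal left beneath them could rival my last tenth of mineral, I will take a fully demineralised slice, fitted the same way, as my zero.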